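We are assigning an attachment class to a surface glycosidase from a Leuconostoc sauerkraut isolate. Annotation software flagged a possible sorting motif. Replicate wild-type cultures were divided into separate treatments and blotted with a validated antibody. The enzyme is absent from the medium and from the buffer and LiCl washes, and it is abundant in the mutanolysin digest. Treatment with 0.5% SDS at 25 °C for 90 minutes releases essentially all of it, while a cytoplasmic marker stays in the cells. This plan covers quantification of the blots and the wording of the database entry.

The fractions will be interpreted in the standard way. Extra controls become necessary when a protein resists both washes and is freed only by wall digestion, because that behavior fits either a covalent link or very tight binding. This glycosidase comes off intact cells in mild SDS, which does not cleave a bond to peptidoglycan. The wild-type data are therefore sufficient.

1. We will calculate the cell equivalents in each lane as optical density multiplied by the culture volume represented, allowing for any concentration of the sample. Comparisons will use equal cell equivalents.

2. We will measure band intensities on unsaturated exposures and subtract local background. Each treatment will be compared with the buffer control from the same culture on the same blot.

3. We will show the cytoplasmic marker beside the glycosidase, so that readers can see that release occurred without appreciable lysis.

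4. We will express the signal in each wash relative to the signal in the mutanolysin digest. These came from separate aliquots and can contain the same pool of protein, so they will not be added together. We will present each culture's value along with the mean and spread.

5. We will assign the class from the SDS result. The empty LiCl lane does not conflict with it, because salt and detergent disrupt different interactions, and release by either is enough. The digest band is also expected, since dismantling the wall frees proteins that were resting on it or within it.

6. We will record the possible sorting motif as a sequence prediction. It does not outweigh the observed extraction.

The entry will read, "The glycosidase is cell-associated, is extracted from intact cells by mild SDS, and is not covalently bound to the wall under the growth conditions tested." No sortase deletion, motif mutant or linkage analysis is needed for this assignment.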